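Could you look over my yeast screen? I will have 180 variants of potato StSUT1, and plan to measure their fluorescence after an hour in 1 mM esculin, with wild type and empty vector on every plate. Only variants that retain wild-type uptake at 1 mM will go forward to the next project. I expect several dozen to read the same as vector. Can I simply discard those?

Compare each variant with wild type at 1 mM, after dividing fluorescence by OD600 and subtracting the vector value. Background readings mislead when you are asking whether a low-affinity transporter, such as StSUT4, works at all. That job starts at 8 mM and pH 5, with a check at both concentrations because labs' results vary. You, however, want only variants that match wild type at 1 mM. A weak variant fails that requirement just as a dead one does. Keep your protocol and discard those at background.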